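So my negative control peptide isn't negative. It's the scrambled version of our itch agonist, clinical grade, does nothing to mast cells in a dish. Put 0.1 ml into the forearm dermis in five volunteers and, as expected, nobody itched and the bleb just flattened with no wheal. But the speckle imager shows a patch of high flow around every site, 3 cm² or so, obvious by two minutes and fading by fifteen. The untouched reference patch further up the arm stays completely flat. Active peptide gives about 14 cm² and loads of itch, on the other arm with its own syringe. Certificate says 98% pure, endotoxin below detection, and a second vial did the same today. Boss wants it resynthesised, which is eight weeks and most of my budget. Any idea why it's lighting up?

It's very probably the injection itself. A needle and 0.1 ml of even plain saline in the dermis can cause a brief axon reflex flare of about the size you're seeing, without itch or wheal, and your untouched patch doesn't control for that. I'd hold off on resynthesis.

Not every setup shows that much background, so check yours. Inject scrambled peptide and its vehicle at matched sites in three or four people, blinded, and image for 20 minutes. Add plain saline if the vehicle differs. If they all match, your control is fine. If vehicle exceeds saline, check its pH and tonicity. Only if peptide exceeds vehicle would I investigate the peptide, starting with the solution's pH and counterion, then a different scramble.

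From now on, compare against injected vehicle. Injecting 20 to 50 µl slowly should shrink the background, though your 14 cm² response already stands well clear.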